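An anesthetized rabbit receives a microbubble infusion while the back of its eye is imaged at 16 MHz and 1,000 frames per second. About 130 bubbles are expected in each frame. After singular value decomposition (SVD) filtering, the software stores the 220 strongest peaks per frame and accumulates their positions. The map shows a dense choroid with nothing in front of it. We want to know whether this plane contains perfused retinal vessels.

Each frame contains B bright choroidal echoes, some dim retinal echoes, and F clutter or noise peaks that outshine the retinal ones. Keeping N peaks leaves max(0, N − B − F) places for the retina. Once B + F reaches N, that layer vanishes, even though N exceeds the true bubble count.

This mechanism is inferred, so test it by removing the cap and changing nothing else. Coherent retinal vessels rising above the vitreous background mean that processing erased them.

Uncapping also admits false peaks, so measurement requires shrinking F before localization:

1. Register frames by phase correlation.
2. Apply SVD to about 800 frames, cutting at the singular value curve's first inflection.
3. If tissue persists, high-pass near 50 Hz. This suppresses axial speeds below sound speed × cutoff / (2 × transmit frequency), here 2.4 mm/s, so go lower for slower flow.
4. Subtract the standard deviation of vitreous intensity everywhere.
5. Process positive and negative temporal frequencies separately.
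6. Localize uncapped with a Gaussian kernel, initially 3 × 3 pixels.
7. Link by optimal assignment, requiring 10 consecutive frames.

Accept the map when the vitreous is nearly empty, the layers are distinct and the unforced counts are plausible.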